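Dear colleague,

Tryptophan fluorescence is meant to tell us whether that residue lies buried in a protein or faces water. Near pH 8, however, some proteins give overlapping emission, probably from ionised tyrosines. Subtracting buffer leaves it untouched, and a buried residue seems exposed.

Likewise, people follow crosslinking in gels of silk and tissue matrix by their growing fluorescence. The crosslinking reagents fade the matrix's native glow, possibly by oxidising it, and the reaction is underestimated. Both methods mistake a second light source's behaviour for the target's.

Now to your plan.

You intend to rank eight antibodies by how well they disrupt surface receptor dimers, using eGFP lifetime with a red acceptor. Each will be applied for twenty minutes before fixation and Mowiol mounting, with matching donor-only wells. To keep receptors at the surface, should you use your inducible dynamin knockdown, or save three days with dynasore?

The shortcut introduces another potential emitter, and the detector will blend whatever it receives. Dynasore is your counterpart to the extra protein emission and the matrix glow. Unlike the fading matrix, it adds light, whose rapid decay resembles FRET. An excellent antibody could appear to leave dimers intact.

The drug fluoresces broadly and can resist fixation, permeabilisation, borohydride and rinsing, ending up all through the mountant. You might read 0.7 ns where eGFP should give 2.0. Your matching wells cannot reliably compensate, because relieving donor quenching itself changes the drug's fraction of the light.

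Use the knockdown. Consider dynasore only if mounted cell-free, untransfected and donor-only wells show negligible change from vehicle in both channels. For each hit, confirm that acceptor anisotropy rises as donor lifetime recovers.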